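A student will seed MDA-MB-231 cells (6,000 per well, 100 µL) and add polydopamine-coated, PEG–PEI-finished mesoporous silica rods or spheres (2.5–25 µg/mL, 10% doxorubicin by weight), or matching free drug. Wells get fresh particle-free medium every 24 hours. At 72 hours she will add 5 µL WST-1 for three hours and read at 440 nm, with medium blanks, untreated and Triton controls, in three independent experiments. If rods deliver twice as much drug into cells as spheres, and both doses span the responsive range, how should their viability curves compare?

Twice the delivery should let rods achieve the same killing at half the applied concentration. Polydopamine does absorb at 440 nm, however, so retained particles could make viability look higher. The top dose is only 2.5 µg of particles per well, and the coating is a fraction of that. Even full retention would add roughly a few hundredths of an absorbance unit, against an untreated signal typically near one, and the medium changes remove much of the material. That is too little to hide a twofold potency difference.

The expected result holds. The rod curve should lie to the left, with lower viability across the responsive range and an IC50 about half that of the spheres.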